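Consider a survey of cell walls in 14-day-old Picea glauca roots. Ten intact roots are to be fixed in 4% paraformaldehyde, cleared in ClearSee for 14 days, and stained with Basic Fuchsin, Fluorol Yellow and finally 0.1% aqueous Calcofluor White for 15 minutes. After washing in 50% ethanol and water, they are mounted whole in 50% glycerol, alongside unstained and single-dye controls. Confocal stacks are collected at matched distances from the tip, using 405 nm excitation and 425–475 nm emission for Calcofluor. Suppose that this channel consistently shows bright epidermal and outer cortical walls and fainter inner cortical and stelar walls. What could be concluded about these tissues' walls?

Calcofluor brightness depends on accessible β-glucan, but also on how much dye and light reach the wall. Here the signal declines with depth, exactly as it would if all the walls were alike and access were limiting.

Dye delivery is a substantial concern. A spruce root is roughly half a millimetre or more thick, and Calcofluor has only 15 minutes to diffuse through walls that bind it along the way. Any suberized or lignified endodermis further restricts entry to the stele, and clearing does not remove that barrier.

Optical loss acts in the same direction. Excitation at 405 nm is readily scattered and absorbed by residual phenolics, while 50% glycerol matches wall refractive index imperfectly. Together, these effects could easily dim deep walls severalfold, enough to explain the entire pattern. Unstained and single-dye controls test autofluorescence and bleed-through, but share the same depth problem, as do all ten roots.

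The outer walls therefore contain Calcofluor-accessible glucans, consistent with cellulose, but the inner walls cannot be called thinner or poorer in cellulose. The gradient probably reflects depth to a large extent. Transverse sections cut at matched positions, stained after cutting and imaged just below the cut face would show whether any real difference remains.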